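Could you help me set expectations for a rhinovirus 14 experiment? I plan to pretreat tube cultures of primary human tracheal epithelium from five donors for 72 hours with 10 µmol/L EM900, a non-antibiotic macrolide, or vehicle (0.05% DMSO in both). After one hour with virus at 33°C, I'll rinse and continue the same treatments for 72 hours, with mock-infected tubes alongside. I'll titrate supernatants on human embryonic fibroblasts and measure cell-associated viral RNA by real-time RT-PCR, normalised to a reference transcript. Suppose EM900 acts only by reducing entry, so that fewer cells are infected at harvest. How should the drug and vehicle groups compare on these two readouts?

Start with what each assay counts. The fibroblast titration measures infectious virus released by the whole culture. If fewer cells are infected and each makes its usual amount, the supernatant will contain less virus.

The RT-PCR also averages over the whole culture. Viral RNA comes from infected cells, whereas the reference transcript comes from infected and uninfected cells alike. Normalisation therefore corrects for the amount of material recovered while preserving the difference in the fraction infected. That ratio will fall even if replication inside each infected cell is entirely normal.

You might wonder whether six days in DMSO could shift replication and distort the baseline. However, 0.05% is a low concentration that epithelial cultures generally tolerate well, and both groups receive it for the same time. Any small solvent effect is shared. To mislead you, it would have to interact strongly with EM900 or nearly abolish infection, and there is no reason to expect either.

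The two reductions should be broadly similar in size, though they need not match. Supernatant titre reflects release and decay since the last medium change, while cellular RNA is a snapshot at harvest, and endpoint titration is the coarser measurement. As a rough illustration, a fivefold reduction in infected cells would give about 0.7 log10 less virus and a normalised Ct about 2.3 cycles later. Compare the treatments within each donor, since donors can differ considerably in yield.

You should expect the EM900 tubes to have both lower supernatant titres and lower normalised viral RNA than the vehicle tubes, roughly in proportion to the reduction in infected cells, with the mock tubes negative in both assays.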